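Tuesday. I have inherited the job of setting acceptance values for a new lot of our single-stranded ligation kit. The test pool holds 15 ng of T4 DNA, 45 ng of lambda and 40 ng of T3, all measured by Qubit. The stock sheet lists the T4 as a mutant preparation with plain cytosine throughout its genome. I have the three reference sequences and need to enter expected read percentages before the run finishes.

Most people would start by turning the Qubit masses straight into percentages, and I need only check whether anything here prevents that.

The name T4 makes me pause. In the wild type, hydroxymethylation and glucosylation apparently hide about two thirds of the DNA from the assay. I would then have added far more than I recorded, and this kit would recover much of it. A small nominal share would come out roughly two to three and a half times as large. I would fear losing that DNA badly only if we were using multiple displacement amplification.

But this preparation has plain cytosine. The suspected interference depends on the modified bases, and they are absent. Lambda and T3 do not have them either, so I can take all three readings at face value.

I will enter 15% for T4, 45% for lambda and 40% for T3. When the reads arrive, I will map them and apply our usual tolerances. Any large departure gets the normal review of pipetting, mapping and kit performance.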